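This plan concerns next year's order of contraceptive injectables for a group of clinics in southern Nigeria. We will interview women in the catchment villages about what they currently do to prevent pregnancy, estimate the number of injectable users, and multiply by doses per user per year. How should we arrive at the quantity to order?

Most planners would multiply up the volunteered answers. However, at selected sites in Nigeria and three other African countries, describing and asking about each method afterward usually adds a few percentage points to modern use and can roughly double injectable reports. Results differ between labs, so we will pilot these prompts. The additions could be missed use or overreporting, so, with consent, we will compare clinic-record confirmation of prompt-only and spontaneous reports. We will forecast from both counts, including every method reported, and budget toward the higher forecast if confirmation rates are similar.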